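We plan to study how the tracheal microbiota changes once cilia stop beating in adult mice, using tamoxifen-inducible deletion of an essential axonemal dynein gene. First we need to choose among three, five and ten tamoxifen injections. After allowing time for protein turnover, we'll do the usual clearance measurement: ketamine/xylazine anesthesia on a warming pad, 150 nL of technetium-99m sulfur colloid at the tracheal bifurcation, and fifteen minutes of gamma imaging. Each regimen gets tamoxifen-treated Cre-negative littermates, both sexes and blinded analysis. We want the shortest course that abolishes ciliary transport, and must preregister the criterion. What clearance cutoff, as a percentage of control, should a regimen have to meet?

The gamma camera registers radioactivity leaving a region, whatever moves it. A cutoff for abolished ciliary transport therefore depends on what the assay reads when no cilia beat.

Physical decay removes only about 3% in fifteen minutes and is correctable. Sulfur colloid is poorly absorbed, so uptake into blood should be small. Tamoxifen effects are matched by the littermates, and the warming pad limits slowing from cold. However, a deposited droplet can also spread along the airway or shift with breathing and gravity. Mice with completely immotile cilia may therefore show appreciable apparent clearance, and Cre-negative controls cannot establish how much. A strict cutoff such as 10% of control could reject a fully effective regimen.

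Relaxing the cutoff creates the opposite problem. Inducible deletion is often mosaic, and patches of beating cells may move material locally without carrying it out of the imaged region in fifteen minutes, particularly under anesthesia, which can depress clearance. Incomplete deletion could then look like complete arrest. Even a plateau across three, five and ten injections would be ambiguous, since it could reflect either passive movement or a persistent population of cells escaping recombination. Residual transport matters here because it could keep moving bacteria over the much longer course of a microbiota study.

Any percentage chosen now would thus be a guess about an unmeasured floor, with a real risk of selecting the wrong regimen. The preregistered criterion should instead use direct video microscopy of the same animals' tracheas, excised after imaging, kept warm and humid, and overlaid with fluorescent beads. The chosen course is the shortest for which every animal shows no directed bead transport across prespecified fields, while identically handled littermate tracheas transport clearly. Gamma clearance should be reported as a secondary outcome, without a pass mark.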